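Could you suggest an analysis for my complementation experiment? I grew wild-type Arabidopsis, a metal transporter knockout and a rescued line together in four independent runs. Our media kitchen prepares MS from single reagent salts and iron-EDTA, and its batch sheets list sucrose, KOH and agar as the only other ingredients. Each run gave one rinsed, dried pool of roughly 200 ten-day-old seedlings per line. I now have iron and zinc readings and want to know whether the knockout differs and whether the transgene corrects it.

The useful detail is that your kitchen starts from single salts and records everything it adds. Metal comparisons can mislead when a commercial MS premix brings in citrate, a chelator outside the standard recipe that can depress seedling iron and change zinc unequally across genotypes. Your batch sheets show no source of it, so you can go ahead with an ordinary blocked comparison of the samples you have.

1. Check the analytical quality. Blanks should be low relative to the samples, readings should fall within the calibration range, and reference material recovery should meet your facility's limits.

2. Convert the readings to tissue concentrations. Subtract the blank from the reading in µg/L, multiply by the digest volume in litres and any dilution factor, and divide by dry mass in grams.

3. Plot each metal by line, joining points from the same run. You have four replicates per line, because the pool is the unit you measured.

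4. For each metal, fit log concentration against line, with run as a blocking factor. Inspect the residuals for outliers and uneven spread.

5. Estimate knockout against wild type, rescued line against knockout, and rescued line against wild type, using Tukey's adjustment. Back-transform the estimates and their confidence intervals into ratios.

6. Read those comparisons together. Complementation is supported if the knockout departs from wild type and the rescued line shifts clearly back towards it. Before calling the rescue complete, check that its interval against wild type is narrow enough to exclude a difference you would care about.

7. Report the ratios with the kitchen's recipe, the harvest age and the number of runs.

Your conclusion will describe ten-day-old seedlings on standard MS, and you need no additional plates to draw it.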